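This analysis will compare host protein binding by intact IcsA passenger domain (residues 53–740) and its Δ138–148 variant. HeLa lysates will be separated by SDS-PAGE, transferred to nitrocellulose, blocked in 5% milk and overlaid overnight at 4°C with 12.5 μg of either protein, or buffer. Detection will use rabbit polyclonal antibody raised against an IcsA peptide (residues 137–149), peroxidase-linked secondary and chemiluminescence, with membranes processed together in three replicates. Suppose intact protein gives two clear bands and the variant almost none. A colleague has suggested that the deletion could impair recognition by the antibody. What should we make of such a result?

An overlay reveals bound IcsA only if the antibody recognises it. This antibody was raised against residues 137–149, and the deletion removes eleven of those thirteen. Being polyclonal does not help, because all its specificities lie within that peptide. The colleague is therefore right: the variant should give almost no signal even if it binds normally.

The two bands, if absent from the buffer control, will indicate host proteins bound by intact IcsA, but the blank variant membrane will say nothing about whether residues 138–148 are required. We will repeat the overlay using an antibody against a shared tag or retained region, first confirming equal detection of both proteins spotted directly onto nitrocellulose.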